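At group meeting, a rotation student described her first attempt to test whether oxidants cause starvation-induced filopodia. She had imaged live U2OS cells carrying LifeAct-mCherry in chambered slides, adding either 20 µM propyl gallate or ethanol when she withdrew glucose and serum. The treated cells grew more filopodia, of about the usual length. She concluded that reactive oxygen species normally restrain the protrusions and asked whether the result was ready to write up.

This pattern probably begins with membrane oxidases releasing superoxide outside starved cells. Superoxide enters poorly, but propyl gallate can imitate superoxide dismutase and turn it into H₂O₂, which gets in and stimulates filopodia. Her treatment may thus have strengthened the oxidant signal, making her conclusion backward.

Before writing, she should repeat the two-hour starvation with and without 60 µg/mL catalase. This matters most, because catalase eliminates H₂O₂ and remains outside cells. The share of induction it blocks is (starved − starved with catalase) / (starved − fed), calculated from the mean counts of each independent run. Alongside, she should expose fed cells to 0.2 mM H₂O₂ for two hours. Finally, she should test propyl gallate against matched ethanol in fed cells and in starved cells with and without catalase.

If the enzyme suppresses the response and peroxide recreates it, she has support for extracellular H₂O₂ as the mediator. If catalase also abolishes her increase, her original observation supports that reading. The oxidase source and dismutase step would remain inferences.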